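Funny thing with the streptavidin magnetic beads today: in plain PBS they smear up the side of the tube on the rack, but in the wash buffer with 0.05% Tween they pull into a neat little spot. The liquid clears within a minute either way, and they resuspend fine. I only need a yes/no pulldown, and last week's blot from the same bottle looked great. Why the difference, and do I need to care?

You don't need to care. Beads that clear within a minute and resuspend easily are behaving normally, and last week's blot says the bottle is fine.

In plain PBS, the protein-coated beads stick slightly to the polypropylene, so they stay wherever they first hit the wall. Tween coats both the plastic and the beads, letting them slide to where the field is strongest and pack into a spot.

A smear is just a little easier to catch with the tip or leave behind. Keep 0.01 to 0.05% Tween in the washes, which is fine for a blot. If a step needs plain PBS, pipette from the opposite wall, then run the next buffer down over the smear so all the beads make it into the elution.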